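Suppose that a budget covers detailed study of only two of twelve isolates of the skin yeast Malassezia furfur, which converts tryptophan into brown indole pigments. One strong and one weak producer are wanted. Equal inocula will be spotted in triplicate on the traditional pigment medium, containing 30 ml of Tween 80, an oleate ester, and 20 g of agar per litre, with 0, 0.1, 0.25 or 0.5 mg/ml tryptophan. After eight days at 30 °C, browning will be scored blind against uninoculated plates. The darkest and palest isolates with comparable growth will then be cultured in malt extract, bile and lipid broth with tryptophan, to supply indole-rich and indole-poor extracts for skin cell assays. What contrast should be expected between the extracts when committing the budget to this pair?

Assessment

The plate and the broth both contain tryptophan, but it plays a different part in each. On Tween 80 agar it is essentially the only nitrogen source, so the yeast must strip its amino group to grow. That leaves indolepyruvate, which reacts onward, largely spontaneously, into pigments and other indoles. Browning therefore reports how an isolate handles tryptophan when it has little alternative. Malt extract brings other amino acids, along with sugar, and alternative nitrogen can suppress pigment formation. An isolate that darkens strongly under nitrogen shortage may thus be unremarkable in broth, and we have no reason to assume that all twelve will shift equally.

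Tween 80 is also the main food on the plate, and at 3% it is a substantial dose of detergent. Isolates that release and use oleate poorly could look pale simply because they make fewer cells. Matching growth largely deals with that, although it cannot tell us how they will respond to bile and a richer lipid supply. Could the medium brown by itself as oleate and tryptophan oxidise over eight days? The uninoculated plates would reveal that, while the tryptophan-free spots would expose unrelated colour, so we can set this aside.

We then have to connect colour with what the skin cells receive. Browning mainly records coloured oxidation and condensation products, whereas active indoles such as indole-3-carbaldehyde are nearly colourless. A pale isolate could release plenty of these. Triplicates and blind scoring would make our colour ranking reproducible without making it a ranking of extract content.

We should therefore expect an unreliable contrast, with a real risk that the extracts are similar or even reversed. I am fairly confident that the plates cannot justify the labels rich and poor, though I cannot predict the direction for this pair. Before committing the budget, we should grow all twelve in small cultures of the actual broth and choose the pair by chromatographic measurement of extracted indoles per unit biomass.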